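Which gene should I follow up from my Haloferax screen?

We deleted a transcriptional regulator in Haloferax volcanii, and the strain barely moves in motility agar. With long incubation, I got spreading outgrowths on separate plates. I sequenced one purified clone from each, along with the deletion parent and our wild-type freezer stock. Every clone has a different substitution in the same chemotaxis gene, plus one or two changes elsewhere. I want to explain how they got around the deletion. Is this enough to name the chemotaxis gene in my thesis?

Not yet. You first need to know whether wild type picks up mutations in that gene on the same plates. Independent hits show that it was selected, but the edge rewards faster spreading in general as well as overcoming your deletion. One clone can gain both kinds of mutation, and the suppressors may be among your scattered changes. Your freezer stock cannot settle this because it never faced the selection.

1. Inoculate independent wild-type colonies alongside the mutant, matching the original medium, temperature, lighting and duration. Pick and purify their edges identically, however ordinary they look.

2. Sequence at least two of these isolates. You already have the two unselected parents.

3. Call variants, including large deletions, and subtract each parent's variants from its descendants.

4. Compare the backgrounds by gene, since the substitutions may differ. Treat any gene hit in both as a probable adaptation to the assay.

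5. Group what remains by operon and pathway before calling anything a passenger. Favor changes that would counteract the deletion. If losing your regulator overactivates a response, look for damage to its activators.

6. If the controls lack your chemotaxis hit, allow for chance. A gene mutated in a fraction f of selected wild-type lineages is missed by n controls with probability (1 − f)^n. At f = 0.5, that is a quarter with two controls and about 3% with five. Sequencing just that gene in extra isolates is cheap.

7. Test whether your clones reverse the underlying defect, such as low archaellin production.

8. Rebuild the candidate suppressor and any shared mutation separately and together in the unselected deletion strain. Put the shared mutation into wild type too. Score spreading before fresh suppressors arise.

The evidence behind this advice is slim and does not establish how often it happens in Haloferax. A shared mutation could also contribute to the rescue, so write "candidate" until you have tested the rebuilt strains.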